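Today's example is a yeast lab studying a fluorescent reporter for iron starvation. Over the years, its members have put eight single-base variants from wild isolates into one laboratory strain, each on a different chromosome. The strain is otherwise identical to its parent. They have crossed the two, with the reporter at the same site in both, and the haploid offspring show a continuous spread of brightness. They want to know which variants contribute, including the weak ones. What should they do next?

They should sort the offspring they already have and sequence the extremes. One meiosis is enough here.

Think about when it would fall short. Two unrelated isolates differ at thousands of sites, and an allele that brightens the cell may sit beside one that dims it. Inherited together, the pair looks like almost nothing. In that setting, two rounds of unselected random mating and sporulation can uncover loci and sharpen their positions, and they deserve your time ahead of extra sorting. Labs have had mixed success with that, so you would check it against a single-meiosis pool.

But where are our eight variants? They lie on eight different chromosomes. They already assort independently, and none has a segregating neighbor to hide behind. In the expression for apparent effect, a + b(1 − 2R), a and b are the effects of two variants and R is their recombinant fraction. Here R is one half, so b drops out.

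So proceed in the ordinary way. First, gather more than a million haploids of one mating type. Second, correct fluorescence for cell size, and take about 100,000 cells from the top 5% and as many from the bottom 5%. Third, because weak effects matter, regrow each pool for about 20 hours and sort it again in the same direction, twice if you can. Fourth, sequence both pools, along with samples from before and after a sort that ignores brightness.

Now make a table of allele counts by pool for each variant. Calculate G = 2Σ O ln(O/E), where O is the observed count and E is the count expected if the pools had equal frequencies. Attach the sign of the frequency difference. Eight isolated sites need no smoothing. Finally, accept the variants that stand well clear of the controls and shift the same way in an independent replicate.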